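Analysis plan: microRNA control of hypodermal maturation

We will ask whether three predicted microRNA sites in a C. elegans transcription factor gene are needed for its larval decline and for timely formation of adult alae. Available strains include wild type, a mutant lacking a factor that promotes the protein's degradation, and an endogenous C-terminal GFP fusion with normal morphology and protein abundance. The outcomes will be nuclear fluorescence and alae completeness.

The usual approach is to edit the GFP strain and read both outcomes there, but this can miss a real defect. Normal morphology and abundance do not establish full activity, and a mildly impaired fusion may accumulate without crossing the phenotypic threshold. Our central safeguard is therefore to score development in untagged animals.

1. We will inject wild-type and tagged worms separately to make identical edits, retaining both parents. Crossing cannot practically separate the tag from adjacent edits.

2. Sites will be deleted precisely, individually and together, to reveal redundancy. Removing the entire 3′ UTR could also remove positive elements.

3. In tagged lines matched for stage and cell type, fold derepression will equal (mutant fluorescence − background) / (parent fluorescence − background). RT-qPCR will check that each edit changes mRNA similarly in both backgrounds.

4. We will pilot 15°C, 20°C and 25°C before fixing scoring conditions.

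5. Alae will be graded as complete, gapped or absent in all lines side by side. Conclusions will rest on untagged lines. Similar derepression with milder defects in tagged lines will point to tag interference.

6. We will measure a direct target's transcript in both parents to test the fusion's activity.

7. Before calling any site dispensable, we will combine its deletion with the degradation mutant and compare against that mutant alone. Because combinations may be lethal, we will maintain them with a rescuing array and score progeny that lose it.

Agreement between backgrounds in a severe genotype will not validate the tag, since a large excess can push even a weakened protein past the threshold. We will accept the fusion for phenotyping only if a moderate allele behaves alike in both. Evidence for masking comes from one protein with one tag, so we assume neither that it occurs here nor that a smaller or relocated tag would prevent it.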